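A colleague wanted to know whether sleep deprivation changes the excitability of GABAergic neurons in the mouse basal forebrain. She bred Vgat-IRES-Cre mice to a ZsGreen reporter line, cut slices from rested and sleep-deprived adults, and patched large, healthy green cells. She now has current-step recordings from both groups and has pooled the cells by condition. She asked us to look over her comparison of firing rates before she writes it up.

The comparison assumes that green cells are the intended GABAergic population. However, a cross permanently marks cells that expressed Cre at any age, and this one can label most basal forebrain cholinergic neurons. A firing difference could therefore reflect different mixtures of cells.

She should first immunostain spare sections for choline acetyltransferase (ChAT), along with any recorded cells she filled. Labeling varies between labs and animals, so her own tissue must settle how much mixing there is.

For new recordings, she should inject about 30 nl of Cre-dependent AAV, such as hSyn-DIO-mCherry, into Vgat-IRES-Cre mice around eight weeks old and wait four weeks. This reports only Cre activity after injection and labels very few cholinergic cells. Before patching, she should confirm identity by Vgat in situ hybridization and check that injected Cre-negative littermates are essentially unlabeled.

If she adds a cholinergic comparison group, breeding remains a good option. ChAT-Cre crosses are usually about as specific here as virus, although either needs ChAT staining, aiming for at least 95% of labeled cells to be positive.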